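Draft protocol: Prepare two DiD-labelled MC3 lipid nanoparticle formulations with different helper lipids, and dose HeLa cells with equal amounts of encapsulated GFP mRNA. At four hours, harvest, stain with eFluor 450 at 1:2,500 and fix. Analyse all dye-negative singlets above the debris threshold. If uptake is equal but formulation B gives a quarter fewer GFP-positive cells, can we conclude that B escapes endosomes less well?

Comments: Unequal loading is the natural worry, but dosing by encapsulated mRNA removes it. The comparison does, however, assume that one filter cleans up both samples equally. When treatments differ in the harm they cause and the filter catches only some casualties, the harsher treatment looks less effective. If B damages more cells, you could reject it for poor escape when its healthy cells express just as well.

MC3 particles can rapidly produce damaged HeLa cells with low forward scatter, almost normal uptake and next to no expression. Your dye removes only about half, possibly because of how it penetrates their membranes. Propidium iodide (PI) and Annexin V identify essentially all. If 40% of B's singlets are damaged and the dye removes half of those, the rest make up a quarter of its live gate, enough to explain your whole difference if A causes almost no damage. Amend the draft as follows.

1. Compare each formulation's scatter with untreated cells, and gate the main and low-forward-scatter populations separately.
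2. Before fixing, stain an aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes in the dark. Dilute and acquire unwashed.
3. Back-gate DiD-positive, GFP-negative cells, and report each formulation's damaged fraction.
4. Consider poorer escape only if B's deficit persists among stain-negative cells in the main population.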